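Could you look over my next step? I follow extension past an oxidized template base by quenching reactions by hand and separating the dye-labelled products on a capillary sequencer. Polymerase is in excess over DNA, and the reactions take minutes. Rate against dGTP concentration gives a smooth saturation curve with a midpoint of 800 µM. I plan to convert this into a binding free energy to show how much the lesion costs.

Measure binding separately before making that conversion. Your sequencer counts product, and even a very slow reaction can keep speeding up after the active site fills, possibly through a second, loosely bound nucleotide. The curve would look just as smooth, yet a tenfold error in Kd is about 1.4 kcal/mol.

Use a fingers-domain fluorophore that preserves activity and fidelity. With excess dideoxy-terminated lesion DNA, titrate dGTP from low micromolar levels, correct for dilution and inner-filter absorption, and fit the net Kd.

Next, collect stopped-flow traces at constant free magnesium and fit kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. Check that Kground/(1 + kclose/kopen) reproduces the titration, and confirm kopen by trapping released nucleotide with excess unlabelled enzyme on extendable DNA. Repeat the series with your normal primer, since removing the hydroxyl can change binding.

Fit those traces and your capillary time courses together, adding nucleotide activation only if simpler schemes fail. That mechanism is inferred from a single polymerase and mismatch, so your lesion may behave differently. Until you know, call 800 µM a Km.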